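A compound left where it can react dwindles while its products accumulate, whether or not the experimenter intends it.

Medicago roots illustrate this. When they are bathed in a chitin fragment to test their sensitivity, their own enzymes cut it into weaker pieces within minutes. The bath soon contains molecules nobody added, and the roots seem less sensitive than they are.

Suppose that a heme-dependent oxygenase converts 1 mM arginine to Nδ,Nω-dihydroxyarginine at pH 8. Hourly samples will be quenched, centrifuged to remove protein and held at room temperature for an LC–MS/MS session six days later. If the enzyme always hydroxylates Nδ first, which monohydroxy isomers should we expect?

The vial corresponds to the root bath, and the dihydroxy product to the intact fragment. Expect little of it to survive, and possibly both monohydroxy isomers to appear, since losing the first hydroxyl leaves the Nω form. An ordered enzyme would then look indiscriminate.

Unlike the chitin fragment, dihydroxyarginine needs no enzyme to decay, so an inhibitor cannot protect it. It probably reverts to monohydroxyarginine, making a breakdown product resemble an intermediate. Analyze each sample promptly, after a constant delay, distinguishing isomers by fragments checked against standards. Then reanalyze the same supernatants, with an internal standard, after hours, a day and a week at room temperature. If the Nω isomer rises as the dihydroxy product falls, draw no direct arrow to it from arginine without independent evidence.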